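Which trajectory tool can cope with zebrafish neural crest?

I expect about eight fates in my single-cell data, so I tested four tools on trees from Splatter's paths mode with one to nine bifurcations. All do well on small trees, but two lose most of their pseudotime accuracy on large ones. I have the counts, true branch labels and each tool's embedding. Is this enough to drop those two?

Not yet. Splatter doesn't make new branches move away from old ones, so bigger trees increasingly contain unrelated segments lying close together. Some tools suffer far more from these short-circuits than others, and your ranking may mostly reflect that.

For every tree, build a nearest-neighbour graph and calculate the fraction of edges joining branches that share no branchpoint. Do this in normalized expression and in each embedding. Overlap everywhere points to the simulation. Overlap in just one embedding points to that embedding, so try keeping more dimensions. The diagnostic is unvalidated, so also colour cells by true branch and look for folds.

Plot the fraction against bifurcation count, then plot accuracy against the fraction within each count. Rank your tools only at sizes where short-circuits are rare, and report the rest separately.

Then repeat everything with a differently built simulator, such as PROSSTT, keeping cells per branch constant. Drop those two if they still trail on well-separated trees from both. If they trail only on folded trees, that matters only if your neural crest lineages overlap similarly.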